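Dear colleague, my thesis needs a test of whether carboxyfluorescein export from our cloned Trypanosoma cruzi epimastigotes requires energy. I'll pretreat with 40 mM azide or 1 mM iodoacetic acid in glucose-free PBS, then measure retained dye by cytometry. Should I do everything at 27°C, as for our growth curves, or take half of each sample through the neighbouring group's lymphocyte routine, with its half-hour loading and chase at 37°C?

Staying with your growth conditions sounds more faithful to the parasite, but those conditions were never selected for revealing a transport rate. Cutting off the power to a process has a conspicuous effect only if the powered version achieves a good deal while you watch.

In your experiment, unpoisoned cells have to shed enough dye to separate from depleted ones. At 27°C, either poison is likely to shift only about a tenth of the cells or fewer, and your thesis could wrongly argue that export is mostly passive.

Take the second route. Although epimastigotes grow at 27°C, these poisons show up better at 37°C, where you can hope for about a third of cells with azide and half with iodoacetic acid. This is known from one strain, and probably reflects brisker export in warm controls.

Split each sample first and pretreat the warm half for a full hour at 37°C, keeping the cells and their controls in PBS throughout, whatever medium the lymphocyte group uses. Load with 5 µM dye ester, and save an aliquot on ice in case warming alters uptake. Check survival under each treatment at 37°C, and carry the other half through identical timings at 27°C, with separate control gates for the two temperatures.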